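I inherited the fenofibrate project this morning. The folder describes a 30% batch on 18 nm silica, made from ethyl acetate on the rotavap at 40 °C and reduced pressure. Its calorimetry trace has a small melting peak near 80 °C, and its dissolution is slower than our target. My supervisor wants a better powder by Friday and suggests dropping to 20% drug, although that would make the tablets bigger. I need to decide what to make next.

That peak suggests crystals outside the pores. The cool solution probably saturated before the drug was adsorbed, so I'll raise the temperature before sacrificing loading. Turning up the bath under vacuum won't do, because pressure fixes the boiling point. I'll keep 30%, vent the rotavap and boil off the ethyl acetate at 77 °C. Once no liquid is visible, I'll dry below 10 mbar for 30 minutes. The mechanism is only inferred, so I'll check crystallinity and non-sink release against the old batch.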